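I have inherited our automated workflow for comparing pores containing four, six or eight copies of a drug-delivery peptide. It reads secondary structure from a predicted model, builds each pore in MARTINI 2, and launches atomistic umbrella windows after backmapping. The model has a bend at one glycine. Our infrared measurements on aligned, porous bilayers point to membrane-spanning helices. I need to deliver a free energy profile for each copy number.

What will the script make of that glycine? If it assigns a turn, helical restraints disappear there, and peptides may lodge in the pore doubled over. They would outlast my atomistic windows, potentially inflating the cost by tens of kJ/mol while passing convergence tests.

I'll override the assignment with helix throughout, as the infrared data support. Real bending can still happen after backmapping. Since experience elsewhere is mixed, I can't assume this holds for us. I'll tally U shapes against spanning helices at both resolutions, and rerun one copy number hinged for comparison.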